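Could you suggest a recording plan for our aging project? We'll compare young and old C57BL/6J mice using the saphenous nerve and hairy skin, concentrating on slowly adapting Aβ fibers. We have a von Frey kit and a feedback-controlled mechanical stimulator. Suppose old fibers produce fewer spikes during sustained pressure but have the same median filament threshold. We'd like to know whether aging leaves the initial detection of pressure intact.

Build the threshold comparison around a continuous force ramp. Mouse afferents can show reduced firing alongside identical filament medians, and the match does not establish intact detection. Your kit assigns one value to every threshold between two neighboring filaments. My advice draws on that coarseness and on ramps detecting increases in slowly adapting glabrous skin fibers, rather than on a trial of both tools in the same units.

For hairy skin, use the glabrous protocol as your starting point. Select units conducting above 10 m/s and record 2 minutes of baseline. Position a flat, round 0.8 mm probe and increase force from 0 to 100 mN over 10 seconds. The force at the first spike is the threshold. Keep the probe and loading rate the same at both ages, since each affects the reading, and collect sustained firing in separate steps.

Before recording, agree on how large an age difference would matter. Report the firing deficit on its own, and describe threshold as maintained with age only if the old-minus-young confidence interval rules out a difference that large.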